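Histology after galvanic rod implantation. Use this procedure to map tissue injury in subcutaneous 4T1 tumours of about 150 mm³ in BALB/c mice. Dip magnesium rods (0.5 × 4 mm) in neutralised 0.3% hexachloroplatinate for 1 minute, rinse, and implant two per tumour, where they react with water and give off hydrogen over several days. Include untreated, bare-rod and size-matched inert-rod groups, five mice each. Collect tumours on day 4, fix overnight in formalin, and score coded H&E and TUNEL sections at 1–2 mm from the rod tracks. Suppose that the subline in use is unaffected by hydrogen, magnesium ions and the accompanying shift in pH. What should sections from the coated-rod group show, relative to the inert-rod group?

Sections from the coated-rod group should look much like those from the inert-rod group, with similar necrosis scores and TUNEL-positive fractions at 1–2 mm from the tracks.

Platinum speeds corrosion by forming a galvanic couple with magnesium, but the products are still hydrogen, magnesium ions and hydroxide, to which this subline is insensitive. The reaction also releases heat, so could it burn the tissue? Two rods contain roughly 2.7 mg of magnesium and yield about 40 J on complete reaction. Spread over several days, that is around 0.1–0.2 mW, enough to warm tissue a millimetre away by only a few hundredths of a degree. Even a tenfold faster initial rate would fall far short of the several degrees needed for injury.

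Expect a narrow zone of insertion damage and inflammation along the tracks in both groups, possibly with gas spaces and corrosion deposits beside the magnesium. Farther out, both should show the patchy background cell death also seen in untreated 4T1 tumours.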